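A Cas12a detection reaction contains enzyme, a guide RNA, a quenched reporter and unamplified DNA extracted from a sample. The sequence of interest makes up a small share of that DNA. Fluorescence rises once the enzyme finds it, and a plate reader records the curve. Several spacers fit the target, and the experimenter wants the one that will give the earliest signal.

While searching, Cas12a pauses at decoys, which are unrelated sites with a PAM and matching seed. Therefore, time lost ≈ decoys visited × time per visit. Counting decoys captures only the first factor, and guides with equal counts can differ severalfold in slowdown.

Seed composition probably affects the second factor, though this is unproven. Read each guide's first eight spacer bases beside the PAM. Prefer about five or more purines, then low GC. Avoid pyrimidine-rich seeds, especially uracil-rich ones, which tend to suffer most. Confirm by comparing times to half-plateau fluorescence in background DNA.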